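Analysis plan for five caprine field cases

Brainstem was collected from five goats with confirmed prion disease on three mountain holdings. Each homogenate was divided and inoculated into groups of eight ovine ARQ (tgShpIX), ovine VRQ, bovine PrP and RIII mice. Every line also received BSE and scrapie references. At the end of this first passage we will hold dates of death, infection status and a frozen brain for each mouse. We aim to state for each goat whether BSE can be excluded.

PrPSc band size reflects the recipient as well as the isolate. Goat BSE can give 21K in a minority of tgShpIX mice, very roughly one in six, even though another line with identical PrP may give only 19K. Classical scrapie can give 19K, especially in bovine PrP mice. Sorting cases by band size would therefore risk errors in both directions, and we will proceed as follows.

1. We will set expectations for each line from its own references, never from another line sharing its PrP sequence.
2. We will blot each positive brain separately and count 19K, 21K and mixed patterns. Any 19K keeps BSE open, and a few 21K brains neither exclude it nor prove contamination.
3. After removing negative mice lost before day 100, we will calculate efficiency per line as the fraction positive multiplied by a survival score. Mean survival of positives scores 1.00 below 200 days, 0.83 at 200–299, 0.67 at 300–399, 0.50 at 400–499, 0.33 at 500–599 and 0.17 thereafter.
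4. Our central comparison will be the ranking of these efficiencies. A case is BSE-like when the VRQ value is below both the ARQ and bovine values.
5. We will check glycosylation in bovine PrP mice, where BSE is mostly diglycosylated and scrapie-derived 19K is much less glycosylated. In RIII mice, we expect 19K from BSE and 21K from scrapie, including CH1641-like scrapie.
6. We will exclude BSE only when profile and blots both support scrapie. Conflicting findings, or poor transmission in every line, will be reported as inconclusive.

The evidence for these criteria is thin, so we will confirm that our references behave as expected and treat proportions as guides. The report will note that low titre can distort profiles, that blot methods vary between laboratories, and that performance on BSE and scrapie mixtures is unknown.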